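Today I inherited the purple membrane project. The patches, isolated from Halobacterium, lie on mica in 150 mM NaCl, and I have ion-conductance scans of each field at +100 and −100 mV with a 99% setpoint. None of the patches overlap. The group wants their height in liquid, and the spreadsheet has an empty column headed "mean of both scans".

The pipette hovers furthest from a nearly neutral surface and closer to one with either sign of charge. My heights are therefore thickness plus patch standoff minus mica standoff. Reversing bias only roughly mirrors the standoff curve, so the mean would still make the more strongly charged surface look too low. This salt concentration won't protect me.

What the two scans do give me is charge contrast. After levelling and aligning them, I'll take Δh = h(−100) − h(+100) in nm and multiply by 5.8 to get patch minus mica in mC/m².

For thickness I would like a step between identically charged faces, but I have no stacks. I could simulate Poisson–Nernst–Planck standoffs for my pipette, calibrate mica's charge from approach curves at both biases, and subtract the standoff difference. That would be only an estimate, especially as the support for it comes from a few pure lipids. I'll book the atomic force microscope, measure at about 100 pN, and report that height beside both raw readings.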